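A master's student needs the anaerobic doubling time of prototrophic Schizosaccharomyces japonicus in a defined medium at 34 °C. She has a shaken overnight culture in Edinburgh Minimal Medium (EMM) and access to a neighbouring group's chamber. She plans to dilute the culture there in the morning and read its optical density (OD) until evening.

**1. Would rising OD that day answer her question?**

No. Lipids made in air allow even the obligate aerobe S. pombe a few divisions. She should first grow an anaerobic preculture in deoxygenated EMM to the end of exponential phase, then inoculate fresh flasks. Their doubling time is ln(2) divided by the exponential slope of ln(OD) against time.

**2. Can she count on EMM?**

She must test it. S. japonicus needs no sterol supplement, and at 37 °C its anaerobic growth in EMM can be about as fast as in air. Outcomes nevertheless vary among laboratories, and the cause is unknown. She should pilot EMM and yeast extract with supplements (YES) at 34 °C, with and without oxygen, using matching precultures. Failure in anaerobic EMM alone implicates the medium under her conditions.

**3. What could replace it?**

YES works but is rich. The tested defined option is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. She should retain every supplement, even for her prototroph.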